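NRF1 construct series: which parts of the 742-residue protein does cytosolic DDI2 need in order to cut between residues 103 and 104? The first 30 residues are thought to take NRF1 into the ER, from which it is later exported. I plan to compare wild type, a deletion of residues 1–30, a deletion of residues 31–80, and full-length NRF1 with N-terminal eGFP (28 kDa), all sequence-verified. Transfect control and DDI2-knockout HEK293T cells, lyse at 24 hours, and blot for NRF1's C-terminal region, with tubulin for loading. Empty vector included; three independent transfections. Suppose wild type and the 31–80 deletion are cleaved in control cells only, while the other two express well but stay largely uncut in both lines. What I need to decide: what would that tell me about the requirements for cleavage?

NRF1's N-terminal hydrophobic segment directs it into the ER, where most of the protein enters the lumen and is glycosylated. It is then pulled back out by p97, deglycosylated, and cut by DDI2. A construct can therefore stay uncut because it lacks something DDI2 recognises, or because it never completes that journey. The blot reports only the final step.

The positive results are straightforward. Wild-type cleavage depends on DDI2, and residues 31–80 are dispensable for it.

Deleting residues 1–30 shows that this segment is needed for cleavage in cells. Since it is the presumed targeting signal, the simplest explanation is that NRF1 must pass through the ER to become a substrate. It does not show that DDI2 binds those residues.

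Does the eGFP result mean that DDI2 needs a free N terminus? That would follow only if the fusion travelled normally. A folded 28 kDa domain placed directly ahead of the targeting segment could well disturb insertion, orientation or later extraction, and good expression excludes none of these. Both uncut constructs could therefore have a trafficking defect while carrying a perfectly usable cleavage site.

To separate these explanations, I will check each construct by membrane fractionation and by Endo H sensitivity after brief p97 inhibition, with wild type as the positive control. The inhibitor retains the glycosylated form, which is otherwise short-lived. No glycosylation would point to failed entry. If the fusion does enter, I will check its export by protease protection before blaming DDI2 recognition. Replacing residues 1–30 with an unrelated signal anchor of the same orientation would test whether ER delivery is all they provide.

For now, cleavage requires DDI2 and residues 1–30, probably for ER targeting, and does not require residues 31–80. No direct requirement of DDI2 for the N terminus has been established.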